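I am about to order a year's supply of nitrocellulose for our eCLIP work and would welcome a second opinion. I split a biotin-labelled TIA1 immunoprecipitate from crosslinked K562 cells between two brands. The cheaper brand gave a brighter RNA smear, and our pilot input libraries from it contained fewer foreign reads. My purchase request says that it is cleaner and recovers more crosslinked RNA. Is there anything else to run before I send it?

Your request could be crediting the cheaper brand with complexes when it is simply holding more free RNA. Nitrocellulose products differ in how much non-crosslinked RNA they keep, and one with fewer contaminants may keep more. Expect something under a tenth of the signal, but sometimes a fifth or above. Few products have been characterized, so test yours.

1. Repeat the immunoprecipitation and labelling with equal amounts of irradiated and untreated K562 cells.
2. Run the pair together, putting both samples on each brand.
3. Take one unsaturated exposure and measure the excision region, less local background.
4. Calculate R = irradiated/untreated. Roughly 1/R of the signal does not depend on UV. Treat R below about five as a prompt to investigate. Untreated signal that is lower on the other brand points to retention.
5. Make replicate libraries on each brand. Compare fold-enrichment over size-matched input, significant peaks, and abundant and repetitive RNA families.

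If changing brands makes no more difference than repeating the experiment, buy the cleaner one, even with some visible background. Such background usually has little effect on input-normalized profiles.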